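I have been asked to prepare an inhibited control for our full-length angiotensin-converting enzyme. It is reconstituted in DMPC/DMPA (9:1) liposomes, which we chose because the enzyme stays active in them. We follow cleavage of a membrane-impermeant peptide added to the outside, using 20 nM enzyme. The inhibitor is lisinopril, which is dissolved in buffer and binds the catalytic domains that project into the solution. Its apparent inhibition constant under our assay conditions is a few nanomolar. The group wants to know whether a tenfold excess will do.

Most people would add the tenfold excess, preincubate, and compare the rate with an untreated control. Before doing that, I should think about how the compound reaches its site.

A modest excess can fail when a hydrophobic inhibitor has to travel through the bilayer. In short, saturated lipids like ours, such a compound may need tens of times the dose that works in a native-like mixture, possibly because it penetrates poorly. That would call for titrating in both mixtures up to at least a 300-fold excess.

Lisinopril, however, is water-soluble, and its sites project into the buffer. It never needs to enter the membrane, so I can keep our lipids and use the ordinary procedure.

1. I will check the dose. A tenfold excess is 200 nM. Even if both catalytic domains of every enzyme bind a molecule, 160 nM remains free.

2. I will estimate the remaining activity as 1/(1 + I/K), where I is the free inhibitor concentration and K is the apparent inhibition constant. That predicts a few percent of control.

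3. I will split one liposome batch into triplicate aliquots with lisinopril and triplicate aliquots with the same volume of buffer. Protein-free liposomes will serve as the blank.

4. I will preincubate everything for one hour at room temperature, add substrate, and measure initial rates at the same assay temperature. Inward-facing enzyme should contribute nothing, because the peptide cannot reach it.

5. I will subtract the blank, divide the treated rate by the control rate, and report that fraction with its spread.

If activity falls to near background, the tenfold excess becomes our standard inhibited control. There is no reason to spend enzyme on a second reconstitution.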